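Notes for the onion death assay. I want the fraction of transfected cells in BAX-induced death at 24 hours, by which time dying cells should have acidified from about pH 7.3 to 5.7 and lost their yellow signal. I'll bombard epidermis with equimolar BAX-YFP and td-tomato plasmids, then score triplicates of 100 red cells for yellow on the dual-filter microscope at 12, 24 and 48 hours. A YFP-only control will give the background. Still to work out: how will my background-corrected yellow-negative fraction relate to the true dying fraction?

Let's start with the denominator, because if acidification also hid the red signal, we would miss dying cells and underestimate death. The pKa of td-tomato is about 4.7, so at pH 5.7 we keep roughly 90% of its fluorescence and lose only cells already barely visible. Serious losses would need a pH near 5 or below. Ordinary enhanced YFP, with a pKa near 6.9, dims roughly tenfold over our range, giving us the contrast we need.

Next, could we have healthy red cells that never looked yellow? Plasmids coated together usually arrive together, and our YFP-only control, bombarded with td-tomato, measures the exceptions. The BAX fusion could be dimmer than free YFP, but a large detection gap would show as excess yellow-negative cells at 12 hours, when we expect relatively little death.

So our corrected fraction should approximately equal the true dying fraction at 24 hours, missing mainly cells that have yet to acidify. If f is the yellow-negative fraction with BAX and b is that in the time-matched control, we use (f − b)/(1 − b). For example, 40% against a 10% background gives about 33% BAX-induced death.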